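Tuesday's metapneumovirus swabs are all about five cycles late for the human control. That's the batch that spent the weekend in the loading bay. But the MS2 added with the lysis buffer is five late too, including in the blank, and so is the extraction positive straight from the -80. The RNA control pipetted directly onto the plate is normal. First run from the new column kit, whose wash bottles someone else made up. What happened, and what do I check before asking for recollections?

This looks like RNA loss during extraction, most likely because a wash concentrate received no ethanol, too little, or the wrong strength. Five cycles is roughly a thirtyfold loss. The loading bay can't explain late MS2 in the blank or the late freezer positive, and the normal plate control shows the RT-PCR itself works. Hold off on recollections, and don't report negatives from this run.

Ask whoever made up the bottles what they added, how much and from which stock. It usually needs to be 96 to 100% ethanol, and the two washes often take different volumes. Check liquid levels, since a ticked lid proves little, and replace doubtful bottles rather than topping them up. Also check that any alcohol for the binding step and any carrier RNA were added, and whether the new kit's protocol differs from the old one.

The other possibility is inhibition from wash carryover, caused by swapped washes or a missed dry spin. Run an existing eluate neat and at 1:10. A delay of about 3.3 cycles on dilution points to poor recovery, whereas a much smaller delay or an earlier Cq indicates inhibition. For that, correct the wash order and dry spin in a clean collection tube.

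Before using more patient material, extract the positive and an MS2 blank with the suspect washes, with freshly prepared washes, and with the old kit if any remains. If fresh washes restore the usual Cqs, you have your answer. If only the old kit works, use that or another validated method and contact the supplier about the lot.

Then re-extract the retained swab samples, keeping them at -80°C if there will be a delay. Only then can you judge the weekend's effect. Request recollection where the human control stays late despite normal MS2, too little sample remains, or the weekend exceeded your validated transport limits. A normal human control doesn't prove viral RNA survived, especially if it also detects DNA.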